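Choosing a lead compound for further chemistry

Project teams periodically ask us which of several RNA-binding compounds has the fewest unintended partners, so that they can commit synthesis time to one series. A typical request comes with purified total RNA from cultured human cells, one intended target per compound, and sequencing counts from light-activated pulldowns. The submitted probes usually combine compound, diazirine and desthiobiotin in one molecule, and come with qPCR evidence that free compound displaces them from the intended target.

1. Defer ranking. A tag or linker present during irradiation can cause indiscriminate capture that masks real partners, even when target competition succeeds.
2. Obtain diazirine-alkyne probes and a matched ligand-free control. The control reveals what the scaffold captures by itself.
3. Crosslink first, at 365 nm for 15 minutes, then precipitate. This keeps the tag out of the binding reaction.
4. Attach 0.1 mM desthiobiotin azide using 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate (one hour, 37 °C). Precipitate, denature and capture. Accept losing around half, since lower background matters more.
5. Check the target and two unrelated transcripts across 10–100 µM, because supporting evidence is limited to one bacterial system. For input fraction f, percent input = 100 × f × 2^(Ct_input − Ct_pulldown). Choose the best target-to-unrelated ratio, and require competition to spare unrelated RNAs.
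6. Sequence rRNA-depleted triplicates against the control, and rank compounds on competition-validated partners. Poor coverage can make a compound look falsely selective.
7. If pretagging is unavoidable, first demonstrate that a tagged, ligand-free control captures little RNA at the working dose.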